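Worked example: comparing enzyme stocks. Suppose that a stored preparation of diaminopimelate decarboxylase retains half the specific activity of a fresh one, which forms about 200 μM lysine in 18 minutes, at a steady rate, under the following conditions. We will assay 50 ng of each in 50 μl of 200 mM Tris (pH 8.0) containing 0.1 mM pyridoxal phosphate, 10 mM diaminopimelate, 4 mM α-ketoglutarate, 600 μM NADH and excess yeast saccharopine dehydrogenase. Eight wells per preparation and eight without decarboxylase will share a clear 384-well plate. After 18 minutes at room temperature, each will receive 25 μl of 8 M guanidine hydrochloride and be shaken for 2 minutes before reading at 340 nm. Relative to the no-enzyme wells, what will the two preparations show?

Saccharopine dehydrogenase oxidizes one NADH for each lysine formed. The fresh enzyme therefore consumes about 200 μM NADH and the stored enzyme about 100 μM, leaving 400 and 500 μM against 600 μM in the no-enzyme wells. No substrate runs out.

Could the guanidine distort this comparison? It dilutes the NADH by a third, but it also deepens the liquid by about half, so the vertical beam passes through nearly the same amount of NADH. At about 2.7 M, guanidine serves to unfold the enzymes, absorbs negligibly at 340 nm and does not oxidize NADH. Any small optical effect is shared by all three sets of wells and leaves the ratio intact.

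Taking a path of roughly 0.7 cm and an extinction coefficient of 6.22 per mM per cm, the no-enzyme wells will read roughly 1.7 above plate background. The fresh preparation will read roughly 0.6 lower and the stored preparation roughly 0.3 lower, so the stored enzyme will show half the absorbance decrease of the fresh one.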